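## Splicing changes the exponent

In event-related fMRI of visual working memory, joining short, phase-locked BOLD segments generally gives a higher detrended fluctuation analysis (DFA) exponent, H, than the intact task run. Rest falls slightly when segmented and shuffled. With both changes together, expect most of the task-rest gap to disappear. Comparing spliced values with intact runs and reading the difference as cognitive is therefore unsafe.

Spliced exponents still distinguish conditions processed alike. H is slightly lower overall in encoding than in retrieval, and visual and motor regions stay well below rest during verbal encoding.

## A workable procedure

1. Average preprocessed BOLD within atlas regions.
2. Cut 10 s segments from each phase onset and join each phase's segments in order. Sixty segments, about 400 points, is a starting value.
3. Cut an equal length of rest into nonoverlapping 10 s segments and shuffle them.
4. Run DFA with quadratic detrending, taking windows from both ends. Average the fluctuation function across sessions for each region and condition, then fit the log-log slope over the same small scales throughout.
5. Model task and phase with regions as random effects. Inspect regional profiles too, because local effects can be much larger than global ones.

Shuffled rest differs from task segments in order and gaps, so it may not remove all processing bias.

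## Why it happens, and a check

The cause of the rise is unknown. Spliced series scale over a shorter range, which may emphasise haemodynamic smoothness. Splicing may also alter the rhythm of evoked responses, in which case differences between conditions could reflect response strength rather than fractal dynamics. Identically processed conditions can be compared under either explanation.

If you need to know whether the average evoked response explains a difference between conditions, subtract each condition's mean response from its segments and refit over the same scales. Treat a difference that disappears as evoked; one that remains does not by itself show altered fractal dynamics.

## Where it applies

This behaviour holds for young adults' visual working-memory data with 10 s segments, a 1.8 s repetition time and AAL regions. For other segment lengths, repetition times or block designs, assume neither that H survives splicing nor that it rises. Comparisons between intact task and intact rest are unaffected.

By default, compare spliced exponents only with similarly processed data, report both global and regional results, and describe differences as differences between conditions without claiming altered fractal dynamics.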